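Three letters, NGG, mark the sites that Cas9 prefers. I read today that gene editors seeking a guide that nicks only already edited DNA often search beside that motif alone, find nothing, and settle for a messier design. Yet the weakly recognised NAG can be enough.

Whale cataloguers have a similar habit. They demand side-on photographs, which suit fin outlines, even when matching healed shark bites. Those pits can show better at a slant, probably through shading, so useful frames get binned.

Both groups have turned a description of the familiar success into an entry requirement.

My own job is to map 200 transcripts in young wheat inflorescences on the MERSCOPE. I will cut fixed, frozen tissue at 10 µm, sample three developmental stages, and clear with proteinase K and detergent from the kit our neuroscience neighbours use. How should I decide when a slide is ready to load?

Whatever endpoint comes with that kit was drawn from other material, and a borrowed endpoint can shut out a whole class that works without meeting it. Animal protocols say to wait for transparency. That is my NGG, or my broadside view, and wheat is the usable exception. It stays visible even after about five days, probably because its walls survive digestion. I could end up rejecting every good slide.

So I will go by fluorescence. Before hybridization I'll photograph the background at 10× in the DAPI channel, photobleach in 70% ethanol for 3–8 hours, and compare at matched settings. After embedding come one day with proteinase K at 47 °C and one to four days without it at 37 °C. On the run day I'll recheck, bleach three more hours if needed, and stain with DAPI and PolyT. If background has fallen and nuclei stand out, I load, however visible the tissue.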